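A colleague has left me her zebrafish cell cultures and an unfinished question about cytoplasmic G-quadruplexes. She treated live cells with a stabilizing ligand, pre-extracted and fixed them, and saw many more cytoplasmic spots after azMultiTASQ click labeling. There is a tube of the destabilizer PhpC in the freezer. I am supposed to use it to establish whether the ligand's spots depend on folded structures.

These spots are what remains after living cells have responded to treatment for hours and then been extracted. They need not track unfolding in a simple way. PhpC on its own can raise the cytoplasmic count roughly four- to fivefold, possibly through stress or altered translation. Cells given both compounds could thus look as spotty as cells given ligand, even if the ligand has lost most of its effect. The evidence is slim, so I must see for myself what fish cells do.

I'll run solvent (V), ligand (L), PhpC (P) and both (PL), giving 20 µM PhpC an hour ahead of a four-hour, low-dose ligand exposure. P/V will show any baseline shift. The answer to her question lies in whether PL/P is smaller than a clearly elevated L/V, which I'll assess by testing the log of their quotient over independent experiments. Since dividing by a bigger baseline flatters that result, I also want PL − P below L − V, in images where neighboring spots are still resolved.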